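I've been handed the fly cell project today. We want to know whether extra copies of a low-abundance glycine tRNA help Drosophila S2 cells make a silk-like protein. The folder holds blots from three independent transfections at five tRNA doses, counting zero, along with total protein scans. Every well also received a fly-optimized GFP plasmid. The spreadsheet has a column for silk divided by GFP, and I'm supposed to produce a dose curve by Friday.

Before plotting that column, I need to know whether GFP held still. I could look up its glycine codons, but finding few matches wouldn't clear it. In HEK293 cells, optimized GFP climbs with extra tRNA-Thr(UGU), although the decoding table assigns nearly all its threonine codons elsewhere. That is only one tRNA in one human line, so I can't assume either answer for flies.

The possible error is large. If silk quadrupled while GFP doubled, I'd report a mere doubling. If they rose together, I'd call the project a failure.

So I'll go back to the raw bands and use the total protein scans. For each dose, I'll compute (silk/total protein) and divide by the same quantity at zero dose. GFP gets its own curve, calculated identically. The stain can't correct for DNA delivery, so I'll average the three transfections and measure plasmid uptake if I suspect it drifts with dose.

I'll also titrate the tRNA against GFP alone, since making silk could itself affect the reporter. Unless GFP proves flat, that spreadsheet column only tells me which protein responds more.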